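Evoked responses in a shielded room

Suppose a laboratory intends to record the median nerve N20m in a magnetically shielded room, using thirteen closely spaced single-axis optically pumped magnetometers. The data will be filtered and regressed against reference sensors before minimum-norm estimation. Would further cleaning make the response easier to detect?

Process identical data with and without first-order homogeneous field correction, which subtracts fields uniform across the array. Compare the best sensor and source signal-to-noise ratios: |peak mean − baseline mean| / baseline standard deviation. Amplitude alone misleads, because in small passive cylinders the correction roughly halves such a cluster's N20m while generally improving both ratios.

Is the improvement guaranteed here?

No. It has not been established for such clusters in shielded rooms. Keep the correction if your ratios generally rise and peak at anatomically plausible sites. Report both versions if results are mixed, and otherwise omit it.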